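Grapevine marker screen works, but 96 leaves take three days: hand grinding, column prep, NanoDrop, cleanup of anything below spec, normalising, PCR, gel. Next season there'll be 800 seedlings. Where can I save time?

Your biggest saving is to stop purifying, measuring and normalising every sample, because a robust endpoint marker tolerates a wide range of template. I'd move to crude extracts in 96-well plates, which makes 800 seedlings about nine or ten plates with controls.

Punch a 2 mm disc from a young leaf straight into each well and use a plant direct PCR kit with its dilution protocol, adding 0.5 to 1 µL of extract per 20 µL reaction. Keep the tissue small, since grapevine polyphenols and polysaccharides inhibit PCR. First compare 24 to 48 previously scored plants, trying extracts neat and at 1:10.

If that proves unreliable, bead mill the leaves in racked tubes and use a plate-format CTAB prep with PVP, or a magnetic bead kit. Apply one standard dilution to everything and repeat only the failures.

Use a multichannel pipette, a master mix containing loading dye, and gel combs with matching spacing. Include known positive, negative and no-template controls on each plate. If you score presence or absence, add an internal control amplicon so that failed reactions don't get good seedlings discarded. Arranging the seedling trays to match the plates also saves a lot of labelling.

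If you need several markers per seedling, get a quote for outsourced extraction and genotyping.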